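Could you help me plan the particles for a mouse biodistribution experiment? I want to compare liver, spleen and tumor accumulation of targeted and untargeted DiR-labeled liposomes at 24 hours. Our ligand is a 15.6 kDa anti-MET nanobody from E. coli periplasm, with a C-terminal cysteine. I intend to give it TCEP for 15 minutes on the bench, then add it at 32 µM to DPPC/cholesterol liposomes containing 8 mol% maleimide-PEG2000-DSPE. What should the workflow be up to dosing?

Shorten the reduction before you make anything for the animals. With this kind of nanobody, your conditions give a conjugate near 25 kDa on SDS-PAGE, whereas protein carrying one PEG-lipid should run near 18.5 kDa. Its effect on binding is unknown, so you would have trouble interpreting poor tumor accumulation.

1. Prepare liposomes with 4 mol% maleimide-PEG-DSPE and 4 mol% methoxy-PEG-DSPE. This gives a gel pattern that looks nearer to single attachment, though the singly attached fraction is undetermined. Dropping to 1 or 2 mol% maleimide sacrifices yield.
2. Treat the nanobody with a 200-fold molar excess of TCEP for just 5 minutes at room temperature. Fifteen minutes on ice also lessens the heavy band while preserving efficient coupling.
3. Desalt and couple a pilot portion. Couple another portion, reduced your original way, to the same liposome batch.
4. Run both beside free nanobody on SDS-PAGE. Take care to distinguish the heavy conjugate from the dimer near 30 kDa.
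5. If the heavy share grows with harsher reduction, adopt the mildest treatment that couples well. If it stays constant, go milder still and investigate unusual migration or reaction with amines. If neither product contains it, your original reduction is acceptable.
6. Scale up, remove free protein, and prepare untargeted controls from the same liposomes, quenching the remaining maleimide in both.

Why would ten extra minutes make the product heavier? Most likely, TCEP has time to open the internal disulfide as well as free the tag, exposing two more cysteines to the lipid. That is an inference from unquantified gels of a single nanobody, and PEG can distort migration too much for you to count lipids by position.

Start with the 5-minute reduction and the 4 plus 4 mol% formulation, and inspect the final batch on a gel before dosing any mice.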